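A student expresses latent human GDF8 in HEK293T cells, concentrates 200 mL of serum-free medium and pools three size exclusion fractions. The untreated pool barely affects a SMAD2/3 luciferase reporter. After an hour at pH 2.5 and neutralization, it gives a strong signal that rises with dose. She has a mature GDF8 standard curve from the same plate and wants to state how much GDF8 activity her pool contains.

**1. Do these observations establish that the signal is GDF8?**

No. Host proteins survive size exclusion, and the reporter also detects TGFβ and activins. A latent contaminant would likewise be silent before acid and dose-dependent afterward, and the curve would count it as GDF8.

**2. How should she obtain her number?**

She should assay non-saturating dilutions with and without 100 nM GASP1, a selective GDF8/GDF11 antagonist, confirming that it silences comparable mature standard. Because the curve is nonlinear, she converts responses to concentrations first:

GASP1-sensitive activity = (equivalents without GASP1 − equivalents with GASP1) × dilution factor.

She reports this in mature GDF8 equivalents.

**3. What would make that number convincing?**

Identically purified, acid-treated empty-vector medium should roughly match the GASP1-resistant signal, while treated buffer tests for pH artifacts. Dilutions should agree, and standard spiked into the activated mock should be recovered. Without acid, her complex should give GASP1-sensitive activity on reporter cells transfected a day earlier with its protease, TLL2. Evidence on the background is limited, so she should measure it in every preparation.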